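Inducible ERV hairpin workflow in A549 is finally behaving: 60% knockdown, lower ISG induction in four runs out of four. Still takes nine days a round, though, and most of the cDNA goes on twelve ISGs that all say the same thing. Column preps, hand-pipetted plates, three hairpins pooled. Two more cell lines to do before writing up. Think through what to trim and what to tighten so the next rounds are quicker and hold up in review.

Cut the ISG panel and the handling, and spend the savings on splitting the hairpin pool and checking other ERV families. Four out of four shows the effect is reproducible, but an off-target effect would repeat just as well, and reviewers will ask.

I'd trim these:

- Drop to three ISGs, such as IFIT1, ISG15 and RSAD2, after checking that they track the full panel in your existing runs. Keep the ERV and two reference genes, and fix that panel now.
- Move to 96-well cultures with direct lysis RT-qPCR, after one comparison against columns. If the ERV no-RT signal comes within about five cycles of the sample, use plate-format purification with DNase instead.
- Use a multichannel, a fixed layout and technical duplicates.
- Start independent replicates two or three days apart from separate cultures, which probably saves the most calendar time. Also compare two, three and four days of induction once, and keep the shortest that gives full knockdown and the phenotype.

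I'd tighten these:

- Test the hairpins singly in A549 and take the best two forward. If only one lowers ISGs despite similar knockdown, resolve that with CRISPRi or antisense oligos before moving on.
- When validating each line, give the freed wells to about five other expressed ERV families, including distant ones, with and without stimulus. They may fall despite having no hairpin match, possibly through interferon or NF-kB feedback, which agreement between hairpins can't exclude. If they do, report that targeting one family lowers several, any of which could be driving the ISGs.
- Include a non-targeting hairpin with and without inducer, if you don't already.
- Challenge once with transfected poly(I:C) and with interferon beta. Intact responses argue against a general signalling defect.
- Add one protein readout, such as phospho-STAT1 or secreted CXCL10, plus viability.

While the single hairpins are running, check that both new lines express the ERV and induce ISGs with your stimulus, since many cancer lines have defective sensing. Then do three or four biological replicates per line, run statistics on delta Ct values, and bank spare RNA and supernatant for revisions.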